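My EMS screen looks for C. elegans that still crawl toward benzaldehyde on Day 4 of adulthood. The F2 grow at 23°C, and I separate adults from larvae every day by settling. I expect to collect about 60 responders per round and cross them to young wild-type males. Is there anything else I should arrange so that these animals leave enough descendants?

Yes, treat the whole F2 population with FUdR for one day as it reaches adulthood. People keep this drug away from breeding stock because it stops eggs hatching, but a short exposure followed by withdrawal can leave aged, mated hermaphrodites more fertile than mating alone does. Start 25 µM FUdR 48 hours after egg preparation and move the worms to seeded plates without it at 72 hours. Select at 144 hours and keep your cross, since self-sperm will be mostly gone. Support for this is thin, so check the gain against untreated, mated wild type first.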